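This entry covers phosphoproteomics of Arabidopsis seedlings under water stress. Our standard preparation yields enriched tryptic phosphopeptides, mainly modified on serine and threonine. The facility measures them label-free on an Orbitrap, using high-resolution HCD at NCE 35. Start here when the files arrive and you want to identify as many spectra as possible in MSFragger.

1. Take phosphate off the variable modification list, because most of it detaches at this energy. Offsets alone give about 15% more matches than a hybrid of offsets and variable phosphate, or a few percent more with TMT. Hybrids draw level around NCE 25.
2. In labile mode, allow 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. One total mass suffices even when several phosphates leave.
3. Select delta mass localization and a −18.01056 fragment remainder to capture phosphoric acid loss. Enter no diagnostic or peptide remainder ions.
4. Retain neutral loss removal, because ordinary dehydration produces the same shift.
5. Report shifts as variable modifications and validate with Percolator, filtering at 1% FDR to control false matches.
6. Assign sites in PTMProphet's lability mode, since the search cannot position several phosphates. Exclude the phosphoric acid neutral loss so water losses cannot mislead it.
7. Compare peptide and confident site counts against a hybrid search on one file. The chemistry should hold in plants, but the margins come from limited human data.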